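A neuroscientist probing a blot for secreted amyloid precursor protein would naturally assume that the right antibody, marking a band of the right size, has found it. But an antibody against its KPI domain also recognises the full-length protein, which migrates almost alongside. Antibodies against the cut end tell them apart.

Two tests add little certainty when both examine features that relatives have in common. The relatives simply enlarge the reading.

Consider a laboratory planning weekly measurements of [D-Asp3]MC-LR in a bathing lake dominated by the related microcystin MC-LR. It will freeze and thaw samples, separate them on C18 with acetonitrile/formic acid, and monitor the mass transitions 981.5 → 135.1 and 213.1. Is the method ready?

Retention time corresponds to band position, and the two fragments to the shared domain. Any isomer matching both would make the lake seem richer in the target.

Such isomers exist. Those called dmAdda variants lack a methyl on the backbone of the Adda residue, can accompany MC-LR, and can pass both retention and ion-ratio checks.

The laboratory first needs its own equivalent of the cut-end antibody. It should quantify on 981.5 → 539.3 and qualify on 375.2, confirming separation from [Dha7]MC-LR, which shares the first fragment. It should also monitor 553.3 and 361.2, the counterparts shifted by 14 Da, whose coincident peaks reveal the variants.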